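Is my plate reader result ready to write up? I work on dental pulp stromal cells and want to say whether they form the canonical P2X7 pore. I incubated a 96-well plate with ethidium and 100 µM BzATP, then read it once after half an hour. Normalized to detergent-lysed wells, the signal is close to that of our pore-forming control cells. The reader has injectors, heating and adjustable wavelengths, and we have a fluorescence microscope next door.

Ethidium can cross membranes that keep larger dyes out. Its signal can therefore reach the control level without the canonical pore, which passes cations up to roughly 900 Da. Your claim needs a bigger dye, plus a time course to expose any lag hidden by the single read.

Lay out a new plate with ethidium in one half and TO-PRO-3 in the other. In each half, give both cell types vehicle, BzATP, or BzATP with a selective antagonist. Separately, establish that the receptor responds by showing a calcium rise that depends on external calcium and shrinks with the antagonist.

Hold the plate at 37°C with steady pH and read every few seconds for 20 minutes or more, working in small groups of wells if necessary. Use excitation and emission near 543 and 605 nm for ethidium, and 633 and 661 nm for TO-PRO-3, with bandwidths that do not overlap. Define onset as the time when a trace exceeds that dye's vehicle mean plus three standard deviations.

Your reader averages whole wells, so use the microscope to get the percentage of positive cells and look for blebs. Leave shedding cells out of the count and distrust traces from wells with many of them, as they can stain anyway. Assess caspase-3 and viability around 20 hours later.

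The TO-PRO-3 wells decide your wording. Antagonist-sensitive entry of both dyes supports the canonical pore. If TO-PRO-3 enters only the control, report ethidium permeability with no large pore detected under your conditions, and stimulate longer or harder in case entry is merely slow. If it fails in the control too, repair the assay.

A split result is worth repeating after differentiation. You can also look for shortened receptors by splice-junction PCR and an antibody binding outside the C-terminus, although that explanation rests on thin, correlational evidence. The comparison will not identify ethidium's route or an exact size limit, since the dyes also differ in charge.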